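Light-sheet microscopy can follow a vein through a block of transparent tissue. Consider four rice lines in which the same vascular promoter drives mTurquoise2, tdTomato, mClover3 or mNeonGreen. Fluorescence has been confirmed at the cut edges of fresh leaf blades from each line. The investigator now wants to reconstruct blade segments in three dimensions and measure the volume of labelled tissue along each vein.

One brief fixation will not serve all four lines, because ClearSee can leave underfixed blades transparent but dark. Match the preparation to the protein. Use fresh 4% formaldehyde with 0.1% Silwet L-77 under vacuum, cycled five times initially and then every 15 minutes. Allow 1.5 hours for mTurquoise2 or tdTomato, as for mKOκ. For mClover3, first scrape the adaxial surface, then allow three hours. Image mNeonGreen live or replace it, since neither scraping nor overnight fixation preserves it adequately. This guidance is qualitative, so compare live and cleared pieces before measuring volumes.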